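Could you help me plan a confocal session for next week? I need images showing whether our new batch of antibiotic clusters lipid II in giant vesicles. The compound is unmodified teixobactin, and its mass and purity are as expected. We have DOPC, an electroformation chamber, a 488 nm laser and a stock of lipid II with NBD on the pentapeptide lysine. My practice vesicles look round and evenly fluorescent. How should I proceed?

Use the probe you have. A dye on the lysine can hide clustering when a ligand engages the pentapeptide, so an uncharacterised ligand would call for a label at the far end of the lipid tail. Your compound is teixobactin, which is known to leave the stem free in membranes and to cluster lysine-labelled lipid II. You have no reason to make another probe.

1. Quantify your stock by phosphate assay and mix it with DOPC at about 0.4 mol%. Shield it from light to preserve the NBD signal.
2. Electroform the vesicles in 300 mM sucrose. Make enough for treated and untreated samples to come from one preparation.
3. Coat the slides with BSA, which helps keep vesicles from bursting on the glass.
4. Prepare several teixobactin concentrations in 300 mM glucose, spanning its minimum inhibitory concentration. Include a sample with the same amount of solvent and no antibiotic.
5. Add the vesicles and let them settle. The sucrose inside makes them denser than the surrounding glucose.
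6. Excite at 488 nm, keeping the power low and the settings and incubation times the same across samples. Collect stacks from several fields, since a single plane can miss a patch.
7. Look for bright patches that are absent from untreated vesicles, and note the concentration at which they first appear.

Such patches answer your question: the batch clusters lipid II. If the rims stay even, check the antibiotic's concentration and solubility and the condition of the stocks, as you would for any failed assay.

Report the result as clustering in DOPC vesicles, since patches alone establish neither oligomerisation nor how bacteria are killed. If you later want to make a physiological claim, repeat the work in 1:1 DOPC/DOPG with and without 1 mM calcium.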